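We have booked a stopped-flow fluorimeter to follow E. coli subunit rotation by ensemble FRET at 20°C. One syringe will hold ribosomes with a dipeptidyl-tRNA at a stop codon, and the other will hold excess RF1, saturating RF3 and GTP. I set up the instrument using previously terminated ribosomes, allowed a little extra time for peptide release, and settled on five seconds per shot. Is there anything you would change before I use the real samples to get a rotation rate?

Extend each shot to about three minutes, and run a control without RF1 to track bleaching. Your fresh complexes must pass through a slow activation before rotating, whereas your setup ribosomes had already done so. At 20°C this takes around 30 s regardless of RF3, far longer than the half second needed for peptide release. Five seconds would capture only the beginning of the reaction.

Fit the fresh complexes separately and report their time as the termination wait. Thermostat both syringes and the cell carefully, because activation drops below one second at 30°C.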